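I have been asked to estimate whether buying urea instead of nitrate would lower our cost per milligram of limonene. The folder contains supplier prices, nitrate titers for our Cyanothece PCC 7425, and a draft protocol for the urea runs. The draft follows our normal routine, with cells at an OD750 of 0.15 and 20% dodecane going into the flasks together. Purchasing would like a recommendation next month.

My cost figure divides by titer, so I first need a fair titer for urea. The draft would probably understate it. This strain tolerates dodecane on nitrate, but dilute urea cultures are set back by it, losing more later production than early capture saves. I should hold the solvent back for about 72 hours.

That timing has thin support, so I will request triplicates with immediate, delayed and no overlay on both media, matching 1 mM urea with 2 mM nitrate. Dividing overlaid growth by the corresponding solvent-free growth will tell me how much harm comes from dodecane.

For the spreadsheet, I need overlay concentration times remaining overlay volume, plus limonene already sampled, all divided by culture volume. Per-cell yield would hide the missing biomass. I will then divide running cost per liter by each medium's best titer.

Even with the wait, I should budget for at most about half the nitrate yield. Urea would then have to at least halve our total cost per liter to break even.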